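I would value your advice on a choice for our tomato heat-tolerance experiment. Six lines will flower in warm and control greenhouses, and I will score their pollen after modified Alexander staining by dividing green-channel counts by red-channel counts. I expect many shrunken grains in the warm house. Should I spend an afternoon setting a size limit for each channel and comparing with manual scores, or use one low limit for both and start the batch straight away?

Spend the afternoon. In grapevine, this stain can show small fuchsin-stained blobs that register in green but not red, so any that are counted raise viability. Treat that as a risk to check in tomato, where it could make a line look more heat-tolerant than it is.

Measure aborted grains, viable grains and any blobs in every line from both houses. Set the red minimum to keep your shrunken grains, and the green minimum just below the smallest viable grain, including those from heated plants. Use your own measurements for both.

For each line and treatment, count a few images, including any rich in blobs, with matching minima and then with green raised. Look at what is excluded, and compare both versions with manual scores within each group.

If the versions are identical and match your scores, use one limit. If viable grains are excluded, lower the green limit. If blobs persist at the highest limit that keeps viable grains, score those samples manually. If only blobs, debris or aborted grains go and agreement improves, run the batch with separate limits.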